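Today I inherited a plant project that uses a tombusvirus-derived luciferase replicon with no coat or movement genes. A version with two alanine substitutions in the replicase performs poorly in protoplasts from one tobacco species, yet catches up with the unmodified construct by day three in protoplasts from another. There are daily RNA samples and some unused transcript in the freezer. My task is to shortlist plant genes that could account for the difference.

Comparing the plants' genes is the customary start, but it presumes that the mutant produced the light. Even in isolated protoplasts, a revertant could outgrow it and disguise a defect common to both species. I will first remove DNA from the stored samples and transcript, amplify the site by RT-PCR, and examine the sequencing traces. Wildtype peak height divided by combined height gives me a rough fraction for each day. An increase would mean that both plants penalize the substitutions, and I would retest a clean clone before listing any genes.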